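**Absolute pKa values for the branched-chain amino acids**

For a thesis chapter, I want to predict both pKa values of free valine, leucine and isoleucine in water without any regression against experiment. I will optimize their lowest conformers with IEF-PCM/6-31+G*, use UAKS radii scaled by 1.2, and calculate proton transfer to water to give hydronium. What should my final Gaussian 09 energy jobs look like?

Make them D-PCM jobs with `ICOMP=4`. If you stay with IEF-PCM, your cavity and reference give values averaging some two units above experiment, and you have no regression intercept to soak that up. D-PCM takes away most of this shift and trims the RMS error by roughly half a unit to one unit. It does so only when you compensate for the electron density lying outside the cavity, which is what `ICOMP=4` requests.

Your optimizations are fine as planned. On those structures, use this route:

`# M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`

In the extra PCM input, list `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Give water and hydronium exactly the same treatment. For each proton transfer, divide ΔG by RT ln 10 and subtract 1.74 for bulk water.

Resist upgrading to `6-311++G(2df,2pd)`, which usually adds error, and don't substitute ωB97X-D, because it makes compensated D-PCM worse than IEF-PCM. Tell your readers to expect individual errors near two units, and run all three amino acids with this one set of options.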